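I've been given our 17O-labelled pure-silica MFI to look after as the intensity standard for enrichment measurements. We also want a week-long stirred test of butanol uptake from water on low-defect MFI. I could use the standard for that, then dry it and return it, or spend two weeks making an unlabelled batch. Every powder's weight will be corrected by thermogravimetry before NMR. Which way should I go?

Leftover butanol adding to the weight is the obvious objection, but the thermogravimetric correction covers that.

What bothers me more is sending a reference through a liquid and assuming that, if it comes back with the same structure, it has the same composition. Keeping bulk liquid out of the pores doesn't stop a few molecules from entering. If they open bonds that then close again, atoms get replaced without any obvious trace.

In this case the incoming atoms would be ordinary oxygen from the solution, and the outgoing ones would include our 17O. The standard would give less signal while still bearing its old value, so every sample measured against it would look too rich. If it lost 35%, a true 10% enrichment would be reported as about 15%.

That is a realistic loss. Pure-silica MFI can exchange about a third of its oxygen during a week's stirring in water at room temperature, however hydrophobic it is. Butanol might change the amount, but I can't count on it for protection. Nor could I clear the recovered powder by diffraction or 29Si NMR, since both may barely change.

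I'll make the unlabelled batch for the uptake test and keep the standard sealed and dry. If it ever gets wet, I'll dry it and recalibrate its short-flip-angle 17O intensity per milligram against another known standard before anyone uses it.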